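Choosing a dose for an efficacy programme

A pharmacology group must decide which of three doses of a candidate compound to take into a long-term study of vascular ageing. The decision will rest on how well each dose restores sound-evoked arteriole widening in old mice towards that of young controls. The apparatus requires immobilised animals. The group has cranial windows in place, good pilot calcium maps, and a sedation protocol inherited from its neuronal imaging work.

Record under about 1% isoflurane, and remove any chlorprothixene from the inherited protocol. That sedative can almost eliminate arteriolar dilation despite nearly normal wide-field calcium maps. The gap between young and old mice could then vanish, making every dose look useless. Isoflurane at 1% gives a later but intact or larger response, although shrinkage is reported above about 1.5%.

Keep anaesthesia identical in all arms, let resting diameter settle, and match vessels for size and depth. Play 2 seconds of 80 dB white noise, taking the peak window and trial spacing from anaesthetised pilots. From averaged trials, calculate dilation as 100 × (peak − baseline) / baseline. Then compare each dose with old and young vehicle groups, checking that treatment has not simply shifted baseline diameter.

Support for this choice is limited and varies between laboratories. Before ranking doses, verify that young controls dilate well beyond their silent-trial fluctuations, and pilot the compound with the anaesthetic. Confirm the chosen dose in awake animals if the claim concerns normal coupling.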